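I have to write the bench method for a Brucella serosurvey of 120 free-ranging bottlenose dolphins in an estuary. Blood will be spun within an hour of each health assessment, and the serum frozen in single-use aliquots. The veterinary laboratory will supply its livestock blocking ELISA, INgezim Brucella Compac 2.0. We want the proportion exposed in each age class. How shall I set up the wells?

Sample deterioration is the usual fear with fieldwork, but prompt spinning and a single thaw take care of that.

What I really have to decide is how much sample to put into a test tuned for different animals. Its readout is the failure of a labelled reagent to bind, and a readout like that adds together specific competition and every other hindrance. Being able to run it on any species doesn't mean that its threshold holds in all of them.

If I follow the livestock instructions, some unexposed dolphins will cross that threshold, probably because their concentrated serum blocks nonspecifically or cross-reacts. I should expect over a fifth of them to do so at 1:5, and around 7% at 1:10. I could end up reporting exposure in an age class that has none.

Reasoning alone won't tell me how far to dilute. For this kit in dolphins, the empirical answer is 1:20, where the false positives disappear and culture-confirmed animals are still detected. At 1:40, true cases start dropping out. So my method will specify 5 µL serum plus 95 µL diluent per well, with the 40% cut-off unchanged. I'll calculate inhibition as 100 × (1 − sample optical density / negative control optical density), give confidence intervals, and describe the dilution as provisional, since it lacks independent validation.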